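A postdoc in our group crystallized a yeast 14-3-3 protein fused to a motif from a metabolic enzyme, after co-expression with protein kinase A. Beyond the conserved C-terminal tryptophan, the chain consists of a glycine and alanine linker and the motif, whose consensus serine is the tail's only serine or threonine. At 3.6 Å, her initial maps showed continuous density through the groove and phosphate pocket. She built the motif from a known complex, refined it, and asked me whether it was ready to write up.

Her approach is sound. The case that calls for more work is a fusion whose linker offers the kinase another target. A serine just ahead of the motif's arginines can apparently be phosphorylated and lie in the groove backwards, and a low-resolution map may not distinguish it from the intended site. One then has to count residues from the folded domain and try the candidates in both directions.

Her linker contains only glycine and alanine, neither of which can be phosphorylated, and her whole tail has just one possible acceptor. The phosphorylated residue in that tail must therefore be the consensus serine, with its arginines on the usual side. A known complex is the right starting model, and there is no reason to build rival registers or make another construct.

She should finish with ordinary validation, checking the peptide against an omit map, reviewing its geometry, and leaving out residues that have no density. She can then write it up as normal binding, while keeping claims about individual side-chain contacts modest at this resolution.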